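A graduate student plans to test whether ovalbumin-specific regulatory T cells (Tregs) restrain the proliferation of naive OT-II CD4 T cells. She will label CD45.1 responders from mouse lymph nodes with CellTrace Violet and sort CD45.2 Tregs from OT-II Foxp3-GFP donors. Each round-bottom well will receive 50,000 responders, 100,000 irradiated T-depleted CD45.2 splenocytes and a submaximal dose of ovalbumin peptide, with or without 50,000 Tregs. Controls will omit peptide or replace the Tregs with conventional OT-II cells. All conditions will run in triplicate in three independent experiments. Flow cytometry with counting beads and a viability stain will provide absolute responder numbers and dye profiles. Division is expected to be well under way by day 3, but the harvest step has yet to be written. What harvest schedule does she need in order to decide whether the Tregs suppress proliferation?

CellTrace Violet binds cellular proteins and is shared roughly equally between daughters at each division. A cell's brightness at harvest therefore records how often it has divided since labelling. One sample contains a good deal of history, and the question is whether anything in this culture would make that history misleading.

Unlabelled cells are the first candidate, because a Treg or splenocyte can look like a responder that has diluted its dye. Here those cells carry CD45.2, so gating on CD45.1 responders excludes them. Responders could also divide until their dye merges with background, concealing a difference between conditions. However, naive cells take a day or more to begin dividing, and at day 3 with submaximal peptide they should remain within the six or more generations that the dye usually resolves.

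Death could mislead in another way. If undivided cells die, the survivors look more proliferative, while loss of divided cells can resemble suppression. The viability stain and beads let her examine the absolute number of live responders in each generation. Fewer cells with an unchanged division profile would point towards poorer survival, whereas more cells remaining in the early generations would support restrained proliferation. The wells without peptide show where undivided cells sit.

Adding 50,000 cells that recognise the same peptide might also reduce division simply through competition for presenting cells or nutrients. The conventional OT-II control tests this by supplying the same number of competitors. Meanwhile, the submaximal dose makes it unlikely that strong stimulation will override the Tregs.

What would further harvests add? They could distinguish a delayed first division from slower subsequent cycling, or show how long suppression lasts. Those are questions about mechanism and duration. Either kind of slowing counts as restraint for her purpose, and each extra harvest would consume another set of scarce sorted Tregs.

She can be quite confident that a single harvest at about 72 hours is enough. She should go ahead with that time for all conditions, comparing division profiles and responder numbers across the three independent experiments.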